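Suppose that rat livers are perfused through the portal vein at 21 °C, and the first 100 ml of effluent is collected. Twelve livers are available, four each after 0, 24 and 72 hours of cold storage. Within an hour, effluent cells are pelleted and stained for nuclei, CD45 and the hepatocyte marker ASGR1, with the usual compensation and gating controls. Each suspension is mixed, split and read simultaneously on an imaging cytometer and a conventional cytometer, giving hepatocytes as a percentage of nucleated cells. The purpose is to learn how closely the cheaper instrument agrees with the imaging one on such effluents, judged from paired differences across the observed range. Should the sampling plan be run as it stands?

The first thing I'd wonder is whether the fresh livers will shed enough cells to count. Even a tenth of a millilitre of residual rat blood holds several hundred thousand leukocytes, and the sinusoids hold millions more. The liver also has around a billion hepatocytes, so losing one in a hundred thousand would supply ten thousand. You're keeping the first effluent, where loose cells should be most plentiful, so I wouldn't expect a shortage. With just 5,000 nucleated events, a reading of 10% has a counting error of about 0.4 percentage points, and a reading of 1% about 0.14.

Could the two halves differ before they're read? Hepatocytes are large and settle at something like a millimetre a minute, and stored ones may be fragile. But you mix before splitting and read simultaneously, so both instruments get the same material at the same age. Losses during pelleting, or of ASGR1 during storage, affect both halves alike. Any further loss in one instrument's fluidics is part of the disagreement you want to measure.

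Then there's what gets called a hepatocyte. After 72 hours I'd expect ASGR1-positive blebs and debris. The nuclear stain excludes most of that, and CD45 helps identify leukocytes carrying fragments. The conventional cytometer may still misread clumps that images would resolve, but finding that out is the purpose of the comparison.

What about the range? Fresh, 24-hour and 72-hour livers run from minimal to severe storage injury. The percentages needn't rise in step, since leukocytes and endothelial cells are shed too, but you're judging agreement over whatever range appears. Paired differences don't require the groups to separate.

That leaves whether twelve is enough. Each liver gives one independent pair, so the 95% interval on the mean difference will be about ±0.64 standard deviations of the differences, and each limit of agreement will be uncertain by about ±1.1. If the differences had a standard deviation of two points, you'd know the bias to about 1.3 points and the limits to a little over two. That would be coarse for certifying interchangeability against a tight tolerance, but it's useful for learning how closely the instruments agree.

Yes, I'd run the sampling plan as it stands.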